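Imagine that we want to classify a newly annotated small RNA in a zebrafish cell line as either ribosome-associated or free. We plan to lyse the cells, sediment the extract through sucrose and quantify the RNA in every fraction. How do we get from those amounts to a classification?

The measured share is H = signal at 40S or heavier ÷ total signal. H describes the processed extract, and in unfixed human samples it can approach zero despite association in cells. A low H here therefore needs checking. First try fixing cells with 0, 0.5, 1 and an unusually high 2% formaldehyde. Fixation might also capture bystanders, so require an unrelated, similarly abundant small RNA to stay light. Choose the lowest dose that nearly maximizes H and lyses well, accepting broadened peaks. Classify a shifted RNA as associated once an unfixed pulldown agrees.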